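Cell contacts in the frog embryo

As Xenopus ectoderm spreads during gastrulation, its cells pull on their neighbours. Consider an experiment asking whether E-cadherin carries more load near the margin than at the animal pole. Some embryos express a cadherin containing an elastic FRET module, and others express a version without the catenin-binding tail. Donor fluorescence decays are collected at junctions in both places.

The natural first move is to average each decay and subtract the tailless value. This rests on two assumptions.

One is that all the photons come from the donor. In tissue, a fast component is probably autofluorescence, so a region rich in it looks falsely relaxed. Model the whole field as A·exp(−t/τauto) + B·exp(−t/τsignal), convolved with the instrument response. Individual junctions supply fewer photons, so fit only A, B and τsignal there, and carry τsignal forward.

The other is that truncation removes force and changes nothing else. Tailless cadherins generally behave as expected, with more FRET and a shorter lifetime. Yet the order can invert for certain nuclear envelope sensors in mouse embryos, a sparsely documented and unexplained exception.

A baseline must therefore be verified. The tailless protein should reach junctions, hold steady from pole to margin, and have a lower mean than the sensor, while a donor-only construct exceeds both. Above all, inhibiting Rho kinase should move the sensor down towards the control. If the control fails but the sensor responds to force, regional comparisons within the sensor remain useful, with each embryo as one observation.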